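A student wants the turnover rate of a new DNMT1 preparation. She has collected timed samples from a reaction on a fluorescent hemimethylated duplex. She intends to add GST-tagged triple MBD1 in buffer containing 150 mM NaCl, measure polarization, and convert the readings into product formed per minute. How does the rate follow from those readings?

Excess protein at concentration C binds a fraction C/(C + K) of each duplex, where K is its dissociation constant. Converting a fraction x therefore changes the signal in proportion to x[C/(C + Kproduct) − C/(C + Ksubstrate)]. At 150 mM NaCl, this fusion's two constants nearly coincide, so the bracket vanishes and even active enzyme looks idle.

Salt separates the constants while raising both. She should therefore detect at 400 mM NaCl with 1.5 µM fusion. Results vary between labs, so she must verify linearity with known substrate–product mixtures. Turnover is then the initial slope of calibrated x, times the reaction's DNA-to-enzyme molar ratio.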